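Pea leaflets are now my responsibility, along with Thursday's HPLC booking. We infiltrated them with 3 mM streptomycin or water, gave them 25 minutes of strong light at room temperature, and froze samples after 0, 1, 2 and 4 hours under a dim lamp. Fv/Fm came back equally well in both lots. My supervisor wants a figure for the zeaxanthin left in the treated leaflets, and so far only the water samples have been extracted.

Could the water samples stand in for both? No, because streptomycin can delay epoxidation without any extra drop in Fv/Fm. Nuclear encoding doesn't shield the enzyme from an indirect effect, which may come from halting photosystem II repair. Borrowing control values would probably understate what remains.

So I'll extract the treated leaflets too, at all four times. From zeaxanthin, antheraxanthin and violaxanthin I'll compute the de-epoxidation state, 100 × (Z + 0.5A)/(V + A + Z), and look for a shallower descent from a shared peak. My replicates need to resolve roughly ten percentage points.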